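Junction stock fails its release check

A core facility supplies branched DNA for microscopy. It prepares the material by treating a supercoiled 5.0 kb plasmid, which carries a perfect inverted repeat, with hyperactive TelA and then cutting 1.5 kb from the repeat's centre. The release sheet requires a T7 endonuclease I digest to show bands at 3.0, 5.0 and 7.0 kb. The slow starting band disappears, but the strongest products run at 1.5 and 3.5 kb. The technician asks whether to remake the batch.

Likely cause: The batch may be sound, because the release sheet lists only the minor products. It assumes that the nuclease cuts two opposing strands and leaves arms joined in pairs. Junctions made by hyperactive TelA at perfect inverted repeats mostly come apart into single arms, as if cut on all four strands. This occurs in both crude and purified material, even in brief digests.

What to do:

1. Recalculate the main bands as the distances from the repeat's centre to each end. Here a = 1.5 kb and b = 3.5 kb, matching the gel. Expect the shorter band to be fainter, since equal numbers of shorter molecules bind less stain.
2. Treat 2a, a + b and 2b, the three sizes on the sheet, as secondary bands.
3. Excise each slow species separately. This removes unreacted plasmid, which overlaps the 5.0 kb product.
4. Digest a portion of each, for example with 3 units for 10 minutes at 30 °C, and run a native gel. The slowest species, probably multimers with several junctions, may give more paired arms, although single arms should still predominate.
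5. Load an untreated portion alongside. It should lack the 1.5 and 3.5 kb bands, which could otherwise be carried-over products of ordinary telomere resolution.
6. Digest linear plasmid that has never met TelA. It should stay at 5.0 kb.

Decision: If both controls are clean and the slow band becomes single arms, accept the digest as consistent with a junction and amend the sheet. Redesigning the plasmid with an asymmetric centre is not a dependable fix.

Limits: The pattern is known only from qualitative gels in one resolvase system. Its cause is unproven, and overdigestion remains possible, which you can explore with less enzyme and earlier samples. Do not transfer the revised criteria to other nucleases or ordinary asymmetric junctions.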